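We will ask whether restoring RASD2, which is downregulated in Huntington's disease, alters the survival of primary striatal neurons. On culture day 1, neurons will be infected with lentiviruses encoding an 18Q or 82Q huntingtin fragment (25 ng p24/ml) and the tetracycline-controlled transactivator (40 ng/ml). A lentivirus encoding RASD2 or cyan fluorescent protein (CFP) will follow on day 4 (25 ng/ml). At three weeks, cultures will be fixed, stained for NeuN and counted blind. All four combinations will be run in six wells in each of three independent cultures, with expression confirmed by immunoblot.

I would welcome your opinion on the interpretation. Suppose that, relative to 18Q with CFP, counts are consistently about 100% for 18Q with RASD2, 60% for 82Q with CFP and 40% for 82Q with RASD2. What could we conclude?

You could conclude that expressing RASD2 worsens the toxicity of the mutant huntingtin fragment in these neurons, with no detectable effect on survival alongside the normal fragment. The 82Q fragment reduces NeuN-positive counts by 40%, and RASD2 removes a third of the neurons that would otherwise remain.

With three lentiviruses per well, it is natural to wonder whether viral load or a toxic RASD2 preparation causes the extra loss. However, every group receives the same total of 90 ng p24/ml on the same schedule, so load does not distinguish RASD2 from CFP. A preparation toxic enough to kill a third of the neurons should also lower counts in the 18Q wells, yet these stay at 100%. The four combinations therefore support an effect of RASD2 that depends on the expanded polyglutamine tract.

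Blind counting, confirmed expression and agreement across three cultures make that reading sound. The appropriate analysis tests the interaction between huntingtin length and RASD2, with culture as the biological replicate and the six wells as technical replicates.

Restoring RASD2 is thus harmful in this model. Its downregulation in Huntington's disease may be a compensatory response that limits damage, which is a reasonable hypothesis to draw from the result.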